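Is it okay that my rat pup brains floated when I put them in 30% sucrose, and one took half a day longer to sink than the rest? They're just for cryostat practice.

Yes, both are normal. Fixed brains float because 30% sucrose is denser than the tissue, and they sink as it soaks in. Half a day's difference usually reflects size, fixation or a trapped bubble. Once they have all sunk, they are ready to freeze, and a few extra days at 4°C will do no harm.

Blot off the surface sucrose, since a wet film makes the tissue separate from the OCT during cutting. Let each brain sit in OCT for 15 to 30 minutes, orient it in a mold, and freeze it on powdered dry ice or in isopentane chilled with dry ice. Store the blocks well wrapped at -80°C if you aren't cutting that day.

Give each block about 30 minutes in the cryostat at around -20°C, then start at 30 to 40 µm and work down to 20 µm or less as you get comfortable. If sections crack or shatter, warm the block a couple of degrees, and if they wrinkle or smear, go colder. A scratch that recurs in the same place means it's time to move to a fresh stretch of blade.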